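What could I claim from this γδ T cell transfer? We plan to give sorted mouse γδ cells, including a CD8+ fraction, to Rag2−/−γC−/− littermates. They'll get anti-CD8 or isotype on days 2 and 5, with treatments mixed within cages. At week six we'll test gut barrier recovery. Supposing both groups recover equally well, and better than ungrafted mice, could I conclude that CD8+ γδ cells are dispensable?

Most readers will think first of microbiota differences, but cohoused littermates deal reasonably with those.

The weaker link is that an early intervention stands in for a late absence. Cells that display a depleting antibody's target aren't necessarily lost for good, particularly if their population has weeks to expand after dosing stops. A negative result then says little, because the two groups may contain the same cells.

In your case, the γδ graft has over five weeks in an empty host after the last injection. Should the CD8+ fraction persist or return, you would see equal recovery even if that fraction did all the work.

For γδ cells this is only a suspicion. It comes from mouse lung MAIT grafts in the same hosts, where two early doses of anti-CD4 and anti-CD8 eliminate conventional T cells but leave eventual MAIT frequency and coreceptor subsets largely as they were. No mechanism is established, and other cells or tissues may differ.

Before claiming dispensability, count CD8+ γδ cells in the gut of both groups, at the start of the barrier test and at its end. Use absolute numbers, and confirm that leftover anti-CD8 cannot hide them from your stain. If they remain absent, your reading is supported. If they are present, compare grafts sorted with and without that fraction, and check their composition again at week six.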